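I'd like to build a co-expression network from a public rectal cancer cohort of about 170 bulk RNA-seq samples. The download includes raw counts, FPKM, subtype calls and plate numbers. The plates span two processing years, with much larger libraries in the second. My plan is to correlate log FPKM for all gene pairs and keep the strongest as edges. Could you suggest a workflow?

That network would contain false edges and lack real ones. Many genes' counts aren't proportional to library size, so FPKM leaves gene-specific trends, even behind a clean PCA plot.

Correct log raw counts gene by gene with RUV-III first. Average each subtype's tumours within every plate holding at least two or three, and declare same-subtype averages replicates across plates. Supply control genes reflecting unwanted variation but little biology. Remove enough factors to reduce genes' correlations with library size while keeping subtypes distinct. Then draw your edges from the corrected matrix.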